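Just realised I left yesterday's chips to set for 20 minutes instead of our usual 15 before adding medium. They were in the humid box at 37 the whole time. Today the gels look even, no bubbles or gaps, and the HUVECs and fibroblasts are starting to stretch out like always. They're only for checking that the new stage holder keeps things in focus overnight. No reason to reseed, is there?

No, there's no reason to reseed. Twenty minutes is well within the normal setting time for these gels, and the main risk of waiting longer is drying, which your humid box guards against. Even gels with cells spreading on schedule are just what you'd want to see today.

Go ahead with the overnight test. Let the holder and chip warm up on the stage for 30 to 60 minutes before setting focus, so you don't mistake thermal drift for a problem with the holder.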